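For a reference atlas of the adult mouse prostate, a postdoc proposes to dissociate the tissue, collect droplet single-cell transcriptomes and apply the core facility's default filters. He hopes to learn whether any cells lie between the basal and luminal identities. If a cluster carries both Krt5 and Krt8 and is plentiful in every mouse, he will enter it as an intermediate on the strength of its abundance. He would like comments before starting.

Abundance cannot justify that entry. In adult mouse mammary epithelium, some apparent intermediates between neighboring luminal types have the features of doublets, or cell pairs read as one, while implying overall rates several times what loading predicts. Whether prostate basal and luminal cells behave likewise is unsettled, but a mixture of adjacent types warrants screening.

He should cluster mouse by mouse and score the cell cycle, keeping anything with distinctive genes or ordinary single-cell counts. For a high-count cluster lacking its own markers, he should check whether DoubletFinder calls pile up inside it (20% expected, pN = 0.25 and per-sample pK are serviceable). He should then average the basal and luminal mean normalized profiles and correlate the cluster's mean with that blend and with each parent. The working mark for the blend is at least 0.99.

Removal as putative doublets requires all four signs, and a merged pass at 10% follows. To claim an intermediate, he needs to compare attached pairs with single cells among double-positive objects in the loading suspension. Approve the plan once it includes the screen and an aliquot stained for nuclei, KRT5 and KRT8.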